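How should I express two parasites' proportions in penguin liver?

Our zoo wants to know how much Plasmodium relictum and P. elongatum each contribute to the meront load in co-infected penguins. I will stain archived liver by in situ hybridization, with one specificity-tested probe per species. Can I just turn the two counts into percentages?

Those percentages would hide any meronts both probes miss. In co-infected blackbirds, one specific probe pair can label fewer than a genus probe, for reasons still unsettled. Whether yours does needs checking.

For each liver, flank the species sections with genus-probed sections and count matching regions. Compare species counts A and B with the genus mean G. If ample counts agree, use your percentages. For a consistent deficit beyond genus scatter, try bounds, which are unproven in tissue and assume specific probes and essentially complete genus detection. Report 1 − (A + B)/G as unassigned and the first species' share as A/G to 1 − B/G.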